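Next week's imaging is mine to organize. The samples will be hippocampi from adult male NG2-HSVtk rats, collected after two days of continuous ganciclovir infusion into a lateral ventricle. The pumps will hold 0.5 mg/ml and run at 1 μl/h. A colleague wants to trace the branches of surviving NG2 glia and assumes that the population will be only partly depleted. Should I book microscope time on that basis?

Yes. I'd worry if the pumps held 10 mg/ml, which removes over 99% of hippocampal NG2 glia in these rats within two days and badly damages neurons, despite little resting division. Ours hold 0.5 mg/ml. At that concentration depletion is gradual, still partial at two days and comparable to the high dose by seven. My colleague's expectation is right. As results differ between labs, I'll check our infused-side NG2+/Olig2+ density against vehicle-infused transgenic littermates. I'm keeping the two-day collection and reserving the microscope for tracing survivors.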